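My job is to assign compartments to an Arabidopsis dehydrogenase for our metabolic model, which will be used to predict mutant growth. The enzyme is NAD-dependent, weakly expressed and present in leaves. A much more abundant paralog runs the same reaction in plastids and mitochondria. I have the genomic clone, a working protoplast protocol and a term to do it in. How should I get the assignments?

The quick route would be one fusion in wild type. But I need all the addresses of a backup protein, and I'd be collecting them with the main protein on duty. A backup can be invisible in one compartment under just those conditions, and turning up the sensitivity needn't help. I know of no mechanism, and the precedent is a single pair, so I'll treat this as a risk to check.

If I missed a mitochondrial pool, the model would say that deleting the paralog abolishes the mitochondrial reaction. It could then predict a sick plant where the real one is healthy.

So I'll order the paralog knockout now and verify it. The native-promoter fusion goes into knockout and wild-type protoplasts together, and a UBIQUITIN10 fusion into wild type as a second test. Next day I'll score marker overlap at matched settings. I'll enter an extra compartment as supported if both tests show it, and as tentative if only overexpression does. Each entry will carry its genotype and promoter, and I won't derive wild-type enzyme amounts from the knockout images.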